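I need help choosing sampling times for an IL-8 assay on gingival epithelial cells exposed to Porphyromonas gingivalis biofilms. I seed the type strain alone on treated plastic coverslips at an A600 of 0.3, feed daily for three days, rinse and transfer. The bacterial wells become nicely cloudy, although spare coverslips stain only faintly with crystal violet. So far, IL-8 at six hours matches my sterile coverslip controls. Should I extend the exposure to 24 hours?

Heavily seeded P. gingivalis can grow well yet leave little attached biofilm, so your epithelial cells may be receiving almost bare plastic. Fix that before changing the exposure. Reseed at an A600 of 0.01, using stock volume = 0.01 × final volume ÷ stock A600. Grow anaerobically for 72 hours, replacing three-quarters of the medium daily, and rinse once gently. The evidence for this density effect comes from one laboratory, so check blank-subtracted crystal violet alongside your current density. Once biofilm reliably survives the rinse, run your IL-8 time course.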